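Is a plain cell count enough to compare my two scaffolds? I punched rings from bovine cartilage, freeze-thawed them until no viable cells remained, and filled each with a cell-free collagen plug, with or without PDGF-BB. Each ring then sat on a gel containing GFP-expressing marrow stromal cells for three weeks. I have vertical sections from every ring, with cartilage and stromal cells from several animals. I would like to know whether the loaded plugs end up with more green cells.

**Best answer:** Yes, count the green cells and compare the groups directly.

Counts can mislead when living cartilage supplies the cells. Over weeks in culture, its articular surface can erode and apparently release chondrocytes onto the implant. A treatment that preserves the matrix may then look like a poor recruiter, so erosion and colonization have to be scored in the same sections and read together. Findings on this are mixed between labs, and anyone using live explants should check for it in their own sections.

Your rings had no living cells to release. The cells you are counting came from the gel and carry a label, so the usual analysis applies.

1. Code the slides so that the person counting cannot tell which plugs were loaded.
2. Take the same number of sections from each plug, at the same positions, and image them with fixed settings.
3. Count nuclei belonging to GFP-positive cells. Set the fluorescence threshold on a ring and plug that received no cells, since both materials can autofluoresce.
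4. Record surface cells per millimetre of plug edge and interior cells per square millimetre. Keep these separate, because cells can coat a plug without entering it.
5. Average the sections to give one value per ring for each measure. Sections from one ring are not independent samples.
6. Compare loaded with unloaded plugs, accounting for donor animal, and report the difference with a confidence interval.

If the loaded plugs carry more cells, you can say that loading increased colonization by stromal cells. PDGF-BB also stimulates division, so you would need to assess proliferation before attributing the whole difference to migration. You do not need to match the rings for surface erosion to answer your question.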